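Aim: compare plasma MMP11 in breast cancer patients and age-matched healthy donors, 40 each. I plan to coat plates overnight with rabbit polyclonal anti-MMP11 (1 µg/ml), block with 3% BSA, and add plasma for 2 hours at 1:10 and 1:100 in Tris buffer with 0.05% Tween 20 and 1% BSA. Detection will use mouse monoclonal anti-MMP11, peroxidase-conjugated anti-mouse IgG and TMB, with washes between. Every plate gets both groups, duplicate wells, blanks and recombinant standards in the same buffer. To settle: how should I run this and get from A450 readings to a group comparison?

My first thought is that the standards sit in buffer while the samples contain plasma, which could suppress binding or add background. Tenfold dilution with BSA and Tween usually tames this, and washing removes most plasma before detection. Modest suppression shared by both groups would bias absolute concentrations but barely change their ratio. To create a group difference, it would have to vary systematically with disease. The two dilutions provide a check, since substantial interference should make their corrected values disagree.

I also wonder about signal without MMP11. Heterophilic antibodies can bridge rabbit and mouse IgG, and the conjugate could recognize stray human IgG, neither of which buffer blanks would reveal. Bridging usually affects a minority of donors, so I would expect a few outliers rather than a shifted group. I would choose a conjugate cross-adsorbed against human and rabbit IgG, and retest unusually high or nonparallel samples on wells coated with nonimmune rabbit IgG.

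So I would run the assay as planned, using the same anticoagulant and handling throughout, and first checking for roughly 80–120% spike recovery in a few plasmas from each group. I would use seven or eight serially diluted standards, incubate each detection reagent for about an hour, and stop the TMB with acid at a fixed time. For each plate, I would subtract the blank, fit a four-parameter logistic curve, interpolate the samples and average the duplicates, repeating pairs with a CV above about 15%. After multiplying by 10 or 100, I would take one value per donor, using 1:10 unless it is above range or shows interference. Where both dilutions are quantifiable, they should agree within about 20%. Finally, I would compare log concentrations by regression on group, age and plate, reporting the geometric mean ratio and its 95% confidence interval. If many values fall below the quantification limit, I would use censored regression and keep those donors in.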